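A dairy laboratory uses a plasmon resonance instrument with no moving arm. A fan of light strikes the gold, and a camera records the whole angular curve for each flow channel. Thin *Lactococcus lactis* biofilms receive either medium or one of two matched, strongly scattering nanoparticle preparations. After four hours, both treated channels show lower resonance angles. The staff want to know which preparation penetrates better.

Calling both preparations failures could discard one that penetrates.

**1. Why are the angles inconclusive?** Loosening can lower them for roughly eight hours regardless of penetration, however the curve is recorded.

**2. What should the staff compare?** They should fit minimum reflectivity without rescaling frames, subtract its injection value and the medium channel's change, and rank reproducible, sustained rises. Particles scattering near the gold make the dip shallower.

**3. What would confirm the ranking?** Confocal imaging would, and it matters because evidence is limited and restructuring also raises reflectivity. The waveguide feature may vanish, making it unreliable.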